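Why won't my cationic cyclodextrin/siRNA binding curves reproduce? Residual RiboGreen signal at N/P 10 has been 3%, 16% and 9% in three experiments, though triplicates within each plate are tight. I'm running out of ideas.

Tight triplicates point to something that changes between experiments, and my first suspect is how the complexes are made. Cationic cyclodextrins can be hygroscopic or aggregate in solution, shifting the real N/P, while salt, pH and mixing also affect binding. Use single-use aliquots of one fully dissolved stock, check the siRNA by A260, and fix the buffer, addition order and complexation time.

Next is the dye step. RiboGreen can compete with the carrier for siRNA, so residual signal depends on dye concentration and time. Dilute it freshly from one lot and read after a fixed interval, such as five minutes.

Normalisation is the third candidate, and you can check it now by comparing the raw blanks and free siRNA controls from your three runs. Each plate needs its own free siRNA control and a carrier plus dye blank.

To separate these, make three independent preparations at N/P 2, 5, 10 and 20, and read them on one plate with one dye mix at 5, 15 and 30 minutes. Disagreement between preparations implicates mixing, drift implicates dye timing, and agreement points to stocks or buffer changing between days.

If N/P 10 lies on the curve's shoulder, small dosing errors are magnified, so compare fitted midpoints instead. Should those still wander, a gel shift will help show whether binding itself varies.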